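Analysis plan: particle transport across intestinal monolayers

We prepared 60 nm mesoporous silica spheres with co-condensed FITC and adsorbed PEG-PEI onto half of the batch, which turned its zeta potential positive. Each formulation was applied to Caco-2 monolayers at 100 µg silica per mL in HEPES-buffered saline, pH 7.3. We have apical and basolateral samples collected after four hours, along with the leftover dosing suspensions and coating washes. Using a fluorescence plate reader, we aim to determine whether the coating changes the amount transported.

Concentrations will be measured after alkaline dissolution, against separate standards for each formulation. Adsorbed PEG-PEI can dim these particles roughly 5- to 20-fold in neutral buffer, although their positive charge suggests brightening. Direct readings could therefore make equal transport look strongly suppressed. We will allow for a 20-fold loss, but will measure our own value because that range rests on little evidence.

1. Read both formulations at equal silica concentration and one gain, using bare particles given the same incubation and washes. Calculate R = (coated − blank)/(bare − blank).
2. Dilute each dosing suspension in transport buffer to make its own standard series.
3. Bring samples, standards and blanks to 1 M NaOH and rock overnight, releasing the dye into a common environment.
4. Read at 490 nm excitation and 520 nm emission. Calculate concentration as (signal − blank)/slope, using the matching curve, and multiply by compartment volume.
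5. Measure R again after digestion. Recovery towards 1 will indicate an environmental effect, while a persistent gap will prompt a check of the washes for lost dye.

Small basolateral signals will be reported as total dye, since they may represent leaked label.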